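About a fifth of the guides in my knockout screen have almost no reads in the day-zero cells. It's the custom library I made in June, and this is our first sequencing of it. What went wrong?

My best bet is that those guides were already scarce in the plasmid pool, through uneven oligo amplification, too few transformants or uneven cloning and growth. Sequencing the June plasmid prep will tell you, because guides missing there were lost during library construction, while guides present there were lost later.

First, spend an hour on the reads you have. Check that you have a few hundred mapped reads per guide, and look through the abundant unmapped reads for a trimming or reference error. Then see whether the missing guides share a subpool, extreme GC content or your cloning enzyme's site, any of which points to construction.

These are the causes to consider, likeliest first:

- The plasmid pool is skewed. Its 90th and 10th percentile counts should be within about tenfold. If they aren't, reclone from the original oligos using 10 to 15 PCR cycles, get at least 100 colonies per guide (ideally 500), and grow them on plates at 30 °C. Sequence the new plasmid before making virus, since even a balanced PCR product can come out of cloning skewed. Reamplifying the existing plasmid won't restore lost guides. If the oligos themselves lack them, reorder.
- Too few cells were transduced. Multiply the cells plated by the fraction actually infected, and divide by the number of guides. You want about 500 per guide at an MOI near 0.3, so retiter and scale up if you fell well short.
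- Too little genomic DNA was amplified. For diploid human cells, 500-fold coverage takes about 3.3 µg per 1,000 guides, split across reactions. If a fresh prep from the same cells loses different guides, this is your cause, and repeating the PCR with more input could rescue the screen.

If you've already run the screen, it may still be useful. Drop guides with fewer than about 30 day-zero reads, analyze genes that retain at least three, and cover the rest with a small supplementary library. If you haven't, hold off until the plasmid counts are back.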